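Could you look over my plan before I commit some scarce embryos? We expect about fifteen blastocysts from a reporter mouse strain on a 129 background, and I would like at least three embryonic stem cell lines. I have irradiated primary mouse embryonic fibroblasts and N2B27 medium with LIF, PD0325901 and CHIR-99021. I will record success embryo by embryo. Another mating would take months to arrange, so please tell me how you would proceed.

Put each blastocyst in its own well on the primary fibroblasts, in the 2i/LIF medium you already have. This is a well-established way to derive mouse embryonic stem cells, and 129 strains take to it readily.

I would change those conditions for chicken blastoderm grown in FGF2 with WNT inhibitors. There, primary fibroblasts allow most cells to differentiate, STO feeders do far better, and either 2i compound reduces colony formation. You are starting from mouse blastocysts, so none of that calls for a change.

1. Plate the feeders on gelatin the day before, using a batch that supports an existing line.
2. Remove the zona pellucida with acid Tyrode's solution, rinse, and let the embryos attach undisturbed.
3. After roughly five to seven days, dissociate each outgrowth onto fresh feeders.
4. Expand the wells with compact, domed colonies and freeze early stocks.
5. Check genotype, chromosome count, mycoplasma status, and OCT4 and NANOG expression.

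Report established lines divided by blastocysts plated. Three lines is a reasonable goal with healthy embryos.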